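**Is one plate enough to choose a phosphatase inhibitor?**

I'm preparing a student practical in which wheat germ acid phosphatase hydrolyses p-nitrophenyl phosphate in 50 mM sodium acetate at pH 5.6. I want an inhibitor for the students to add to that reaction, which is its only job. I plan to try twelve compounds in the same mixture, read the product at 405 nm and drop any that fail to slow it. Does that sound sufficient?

**Best answer**

Yes, go ahead with that screen.

A single acidic assay can mislead when the inhibitor is wanted for other conditions. Cyclic AMP, for example, speeds up the bacterial acid phosphatase Hel at pH 5.6 but slows it at pH 8. Someone collecting inhibitors for general use should therefore try both before discarding anything.

Your students, however, will use exactly the pH and buffer in which you are screening. A compound that worked only at pH 8 would be useless to them, so a second condition would double your work without improving your choice.

Run each compound in replicate, with compound-free controls and enzyme-free blanks. Take timed 60 µL samples into 100 µL of 3 M NaOH, which stops the reaction and develops the colour, then read at 405 nm. Subtract the blanks, check that product rises linearly, and divide each rate by the control rate.

Choose a compound that lowers the rate clearly and reproducibly at a convenient classroom concentration, and drop the ones that do not.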